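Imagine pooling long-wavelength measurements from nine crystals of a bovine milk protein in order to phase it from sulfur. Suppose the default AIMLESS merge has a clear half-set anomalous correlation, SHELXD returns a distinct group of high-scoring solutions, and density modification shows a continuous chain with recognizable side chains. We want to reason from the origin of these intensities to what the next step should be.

Sulfur scattering makes I(+) and I(−) differ slightly. Averaging N independent observations reduces random error by √N, but the observations must first be scaled together, and a small difference can vanish during scaling and merging. This happens to weak Ric-8A data in near-default AIMLESS, so a merge without signal calls for re-merging everything with phenix.scale_and_merge.

Here, however, the differences give sites, and the sites give a readable map. It follows that enough signal survives and there is nothing to rescue. Keep the AIMLESS merge and build the model.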